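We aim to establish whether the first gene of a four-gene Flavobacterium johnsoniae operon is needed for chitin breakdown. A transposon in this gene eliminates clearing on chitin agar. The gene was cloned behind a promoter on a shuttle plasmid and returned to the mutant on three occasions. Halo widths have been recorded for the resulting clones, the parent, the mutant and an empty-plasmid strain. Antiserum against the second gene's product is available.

A restored halo can arise by more than one route. The transposon may silence all four genes, after which the plasmid may supply just the first, as intended. It may also recombine with the matching chromosomal sequence. A single exchange on the downstream side of the transposon sets the plasmid promoter and a complete first gene before the other three, without removing the marker. Exchanges on both sides can eliminate the transposon.

Halo widths cannot distinguish these routes. The empty plasmid has no matching sequence, and clones from all three occasions could share the same outcome. Because the recombination explanation rests on sparse, indirect evidence, we will test for it directly.

Our primary analysis will pair clearing with downstream expression. We will repeat the plate assay for every strain and harvest cells from those plates. We will immunoblot for the second protein with a loading control, and measure the third and fourth transcripts by RT-qPCR.

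Next, we will genotype each complemented clone. Primers in the chromosome beyond the cloned interval will reveal repair, and PCR across vector-chromosome junctions will reveal integration. Southern blotting will resolve unclear patterns. Neither continued resistance nor extractable plasmid will count as evidence against integration.

We will then classify each clone. Clearing without downstream expression will mean that the first gene is sufficient for rescue. Clearing with renewed expression will support involvement of the operon while leaving the responsible gene open.

If attribution remains open, we will construct an unmarked in-frame deletion and complement it at a remote site, minimizing shared sequence. Our fallback is to provide only genes two to four to the transposon mutant. Expression will be verified in each new strain.

Finally, we will assay any available insertion that is equally polar but preserves the first gene's relevant activity. Normal halos would make downstream loss alone an unlikely cause, supporting the first gene independently of the plasmid experiment.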